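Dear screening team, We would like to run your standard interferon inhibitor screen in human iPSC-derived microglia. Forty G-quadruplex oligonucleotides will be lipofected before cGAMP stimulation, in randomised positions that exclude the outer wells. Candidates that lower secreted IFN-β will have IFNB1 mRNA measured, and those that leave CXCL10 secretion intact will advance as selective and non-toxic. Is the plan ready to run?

Edge effects often trouble these screens, but your layout deals with them.

We are less comfortable with a counterscreen consisting of one protein. It will catch a general inhibitor of synthesis only if that protein is as vulnerable as the one you care about. If it is resistant, the screen actively selects broadly harmful compounds, because they give the cleanest separation between the two readouts.

Your pair of cytokines separates in just that way in monocytes transfected with ODN2216-like, G-rich DNA. Translation largely shuts down and takes interferon with it, while CXCL10 escapes. We can't assume that microglia or your forty sequences will do the same, but if they do, some of your best hits will be your most damaging ones.

Please change the advancement rule first, since preserved CXCL10 cannot establish that cells are healthy or translating. Add a viability readout and untreated wells. For every hit that lowers IFN-β protein without lowering its mRNA, order a control with the guanine runs replaced by thymines, and use it at equal mass. We will pulse cells with 1 µg/ml puromycin for ten minutes, about six hours after transfection, and normalise the blot to total protein. Finalists will then go onto 10–50% sucrose gradients at about eight hours, with spike-normalised RT-qPCR for IFNB1 and CXCL10 across four fractions. A selective inhibitor should leave the overall polysome profile intact, whereas shutdown with escape should deplete polysomes while CXCL10 remains in the heavy fractions.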